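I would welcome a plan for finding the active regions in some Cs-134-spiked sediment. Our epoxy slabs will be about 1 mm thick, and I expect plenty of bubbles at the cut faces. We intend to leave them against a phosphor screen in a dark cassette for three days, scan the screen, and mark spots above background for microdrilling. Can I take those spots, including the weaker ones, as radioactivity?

Yes, you can read the image in the normal way. Bubbly, thick epoxy causes trouble in a high-voltage gas detector such as the BeaQuant, where surface air pockets yield faint spots that resemble grains. For that instrument, you would polish to below about 100 µm and check how doubtful spots count over time against known particles.

Your slabs will be lying against a phosphor screen, which stores energy from radiation with no counting gas or applied voltage. That artifact cannot arise in the cassette. A screen also records no event times, so there is no time profile to examine.

Erase the screen just before use, and clean the slab faces. Cover them with a thin protective film and hold them flat against the screen, with an unspiked slab alongside to give the background. Record their positions so that you can align the image afterwards. After the three days, open the cassette in dim light and scan promptly. Then mark the spots that stand clearly above the unspiked slab, and drill there.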